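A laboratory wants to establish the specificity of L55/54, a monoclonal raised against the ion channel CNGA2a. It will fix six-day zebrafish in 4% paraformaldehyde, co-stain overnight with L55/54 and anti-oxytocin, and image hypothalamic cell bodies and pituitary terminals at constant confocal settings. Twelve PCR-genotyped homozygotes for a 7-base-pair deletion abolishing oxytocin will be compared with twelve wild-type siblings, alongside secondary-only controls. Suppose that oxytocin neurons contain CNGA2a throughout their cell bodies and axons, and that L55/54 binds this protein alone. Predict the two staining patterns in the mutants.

The deletion removes oxytocin and leaves the CNGA2a gene intact, so the main question is whether the channel could disappear indirectly. A six-day larva has roughly a few dozen oxytocin neurons, with axons running on the order of 100 to 200 μm to the pituitary. These cells do not need their own peptide to form or project, so a modest change in number would leave plenty to see. Losing oxytocin might reduce dense-core granules and alter channel delivery, but the channel is present throughout the cell, and there is no reason to think it depends on that cargo. Even transport at roughly 1 mm per day would cover the distance within hours, against the several days available. Terminal brightness could shift somewhat, but disappearance is unlikely.

Could oxytocin staining persist? Any maternal peptide would face six days of turnover and dilution, and would not refill these neurons. Cross-reaction with the related peptide vasotocin could leave some signal in neighbouring cells and terminals, but that depends on the antibody, and nothing given suggests it.

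Antibody access could also limit staining. An IgG needs roughly minutes to hours to cross 100 to 200 μm of permeabilised tissue, compared with about 16 hours of incubation. Any shortfall would affect both genotypes, and the wild-type siblings would reveal it. Removing abundant oxytocin will not free extra L55/54, since it never bound the peptide.

Expect anti-oxytocin staining to fall to background in mutant cell bodies and pituitary terminals, while L55/54 continues to label both, and the connecting axons, much as in wild types. That would show that its signal does not depend on oxytocin. Establishing that it binds CNGA2a alone would additionally require loss of staining in a cnga2a knockout.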